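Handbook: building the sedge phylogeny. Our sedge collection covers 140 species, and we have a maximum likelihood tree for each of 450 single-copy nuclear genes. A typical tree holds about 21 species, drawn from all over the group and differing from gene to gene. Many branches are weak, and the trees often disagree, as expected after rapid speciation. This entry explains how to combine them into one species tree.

Most people would reach for hybrid weighted ASTRAL, but its lead over ASTRAL-III at 20–60% missing species can reverse near 80%.

1. Record how much is missing, and where, because both determine the method. Ours is 85%, scattered. Loci confined to clades would favor support-weighted ASTRID.
2. Run Asteroid, unweighted ASTER and ASTRAL-III together. Asteroid is usually the most accurate, and ASTRAL-III alone can become unreliable above 90% missing.
3. Flag conflicting clades. Evidence for the reversal is thin, so settle close calls by simulating genes with our own absences.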